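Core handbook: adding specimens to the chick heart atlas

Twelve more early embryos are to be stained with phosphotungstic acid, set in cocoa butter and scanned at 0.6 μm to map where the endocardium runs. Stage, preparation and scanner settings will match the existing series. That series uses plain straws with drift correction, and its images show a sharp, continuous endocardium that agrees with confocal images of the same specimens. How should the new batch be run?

Run it by the existing procedure. Submicron scans of these embryos in bare straws can suffer from blurred edges, extra membrane collapse and weak endocardial signal, and an aluminised Mylar wrap is the starting point when it is still unknown whether a setup can show such layers. Here the bare straws already deliver the required layer, and an independent method agrees with them. There is no shortfall for a wrap to remedy.

1. Stain and embed as for the earlier specimens, so that the new embryos remain comparable and have the same even background.
2. Fix each plain straw rigidly in the holder, to limit movement during rotation.
3. Load the established voltage and exposure, because these are the settings that the confocal agreement supports.
4. Collect the reference scan and apply drift correction, since realignment deals well with small shifts of the whole specimen.
5. Give each reconstruction the normal inspection to catch staining or mounting faults, then add it to the atlas.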